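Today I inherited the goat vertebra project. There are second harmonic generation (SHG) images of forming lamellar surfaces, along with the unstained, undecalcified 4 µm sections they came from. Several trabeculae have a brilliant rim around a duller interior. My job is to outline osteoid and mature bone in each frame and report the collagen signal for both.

I should expect that rim to be deep osteoid. It has far fewer fibrils than mature bone yet tends to give stronger SHG, perhaps because mineral weakens the bone's signal. The evidence is slim, so brightness alone cannot decide my outlines. I will get backscattered electron images of these exact sections, since neighboring cuts differ too much, and align them to the SHG using osteocyte lacunae. Mineralized matrix gets labeled bone, and the adjoining band with SHG but little or no mineral is provisionally deep osteoid. Only then will I measure intensities.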